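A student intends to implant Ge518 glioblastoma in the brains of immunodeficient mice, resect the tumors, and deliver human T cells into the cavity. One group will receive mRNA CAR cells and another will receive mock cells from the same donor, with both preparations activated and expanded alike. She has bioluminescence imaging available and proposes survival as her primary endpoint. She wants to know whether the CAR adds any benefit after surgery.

**Question 1. When can control T cells obscure a CAR's benefit after tumor surgery?**

They do so when they produce the desired outcome on their own. After about 90–95% resection of subcutaneous U87-derived tumors in NSG mice, locally injected unexpanded human T cells clear most or all remnants without a CAR. One-month remission then has almost no room to improve. Brief expansion helps, although about half of controls still clear. The starting design for mRNA CARs in that setting is to give expanded cells on days 0 and 5, compare tumor burden with same-donor mock cells during days 2–8, and also collect late outcomes.

**Question 2. Does the student need to replace her endpoint?**

She does not. Her tumor is intracranial Ge518, an aggressive model in which expanded mock cells produce no remissions after resection. Because the controls progress, an effective CAR has room to extend life, and survival does reveal CAR benefit there. Her donor-matched, equally expanded mock group is the appropriate comparator.

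**Question 3. How should she run and analyze the experiment?**

1. She should set the group sizes, follow-up period and humane endpoint criteria beforehand.
2. She should confirm tumor establishment by imaging and randomize mice so that burden is balanced between groups.
3. She should resect the tumors and give both groups the same cell dose on the same schedule.
4. Staff unaware of treatment should monitor the animals and apply the endpoint criteria uniformly.
5. She should record time from surgery to death or humane euthanasia, censoring mice still alive when follow-up ends.
6. She should plot Kaplan–Meier curves, compare them with a log-rank test, and report the size of the effect with a confidence interval. Imaging can document the course of disease alongside those curves.

She should keep survival as the primary endpoint and interpret a clear advantage over mock cells as CAR benefit.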